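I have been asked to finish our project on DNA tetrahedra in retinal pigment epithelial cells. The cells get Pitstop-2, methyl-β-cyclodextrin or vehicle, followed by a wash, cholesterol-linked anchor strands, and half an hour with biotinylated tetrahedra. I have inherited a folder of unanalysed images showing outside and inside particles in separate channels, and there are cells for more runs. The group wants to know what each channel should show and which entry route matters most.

These images arise from two processes running together: tetrahedra land on the membrane from the medium, and some of those move inside. There is no fixed total to be shared between the channels. Pretreatment can reduce the landing step, even with a synthetic anchor, so I will predict that both channels fall below vehicle, without putting a number on the surface loss. If I read only the inside channel, I would count particles that never attached as particles denied entry.

For the repeats, I will titrate each drug against binding and cell health, since merely doubling a usable Pitstop-2 dose can disturb both. I will keep the buffer and order of additions identical and check anchor loading with a fluorescent complementary strand. After fixing, I will saturate external biotin with one streptavidin colour, permeabilise, and add the second. Unpermeabilised wells should show almost none of the second colour.

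The analysis matters most. From background-subtracted signals per cell, I need S = treated surface / vehicle surface and I = treated internal / vehicle internal. This avoids comparing raw intensities from different dyes. An I well below S suggests impaired entry, whereas similar values mean poor attachment could explain the result.

Uptake does not scale proportionally with binding, so I/S is only a guide. I will vary the anchor dose in vehicle cells, plot internal against surface signal, and see whether the drugged cells lie under that curve.

Cyclodextrin needs particular care because it may interfere with cholesterol anchoring. Before naming a route, I will repeat with click anchors and unanchored tetrahedra, and measure binding at 4 °C, where entry largely stops.

The evidence for this binding loss is narrow, its cause is unknown, and some of these controls rest on reasoning alone. Our own surface channel will show whether it happens here.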